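A control that does some of what the treatment does makes the treatment look weak. In fly larvae, an inactive version of a neuron-silencing protein can itself reduce pheromone attraction, possibly through indirect toxicity. Measured against those larvae alone, the total deficit in silenced animals is understated.

Likewise, a nitric oxide donor left to decay can suppress receptor responses in brain sections, probably through decomposition products. Used as a baseline, it could disguise inhibition by fresh donor. Removing the intended activity guarantees neither control's innocence, as a worked case illustrates.

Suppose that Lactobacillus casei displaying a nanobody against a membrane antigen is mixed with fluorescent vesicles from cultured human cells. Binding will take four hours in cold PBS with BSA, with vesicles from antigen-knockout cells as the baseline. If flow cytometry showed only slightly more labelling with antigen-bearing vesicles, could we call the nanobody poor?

Knockout vesicles are the disabled reagent here, and they keep their other surface molecules. Any adhesion peculiar to them would be charged against the nanobody, so a good binder might be rejected.

There is specific reason for suspicion. Particles lacking the viral envelope protein Env can stick to L. rhamnosus more than Env-bearing particles do, probably through producer-cell glycoproteins binding lectins. There, 50 mM methyl-α-D-mannopyranoside removes most of this background and spares capture. Test both vesicle types on display and empty-vector cells, with and without that sugar. If it works here, knockout labelling should fall while capture holds. Judge the nanobody by display minus empty-vector labelling with antigen-bearing vesicles.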